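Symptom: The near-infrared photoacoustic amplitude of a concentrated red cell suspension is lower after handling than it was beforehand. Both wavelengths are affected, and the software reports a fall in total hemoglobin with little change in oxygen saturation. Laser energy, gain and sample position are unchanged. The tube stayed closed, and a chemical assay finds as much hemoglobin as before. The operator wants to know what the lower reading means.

Compare apparent hemoglobin T with the same blood's unlysed value T0, and estimate the lysed fraction as 1 − T/T0. Ruptured cells leave their hemoglobin in the tube, yet amplitude in concentrated blood falls roughly in proportion to lysis. The reading therefore follows intact-cell hematocrit, which is approximately the starting hematocrit multiplied by T/T0. A drop of a fifth suggests that about a fifth of the cells have burst. Without a baseline, low starting hematocrit looks the same. Evidence is limited, so check and correct the estimate using known mixtures of blood and its lysate.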